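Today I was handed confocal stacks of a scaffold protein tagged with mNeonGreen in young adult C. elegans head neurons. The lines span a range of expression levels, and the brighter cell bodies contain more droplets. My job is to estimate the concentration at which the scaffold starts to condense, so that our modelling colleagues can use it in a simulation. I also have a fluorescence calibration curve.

Ordinarily I would plot droplet formation against concentration and fit a threshold, but that threshold might belong to the tag. Unfused mNeonGreen can form largely immobile foci in these somata despite being monomeric in vitro. They become prominent with overexpression, which could mimic the trend I have. They also linger at single copy, so a dimmer line would settle nothing, and neither would tagging the other end.

I need mNeonGreen-only animals spanning the same expression range, with the same promoter, neurons and age. I will compare focus size and frequency in unsaturated images. I also need the scaffold fused to mEYFP, with A206K verified, because that fluorophore stays diffuse even when abundant. I will match doses, include near-native expression and calibrate the new tag separately. I am ruling out mCherry because it aggregates too.

If droplets survive the swap, are missing with the tag alone and match antibody staining, I will fit the mEYFP data. Meanwhile, I will label them possible tag aggregates. Little is known about fusions, so I cannot assume either answer.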